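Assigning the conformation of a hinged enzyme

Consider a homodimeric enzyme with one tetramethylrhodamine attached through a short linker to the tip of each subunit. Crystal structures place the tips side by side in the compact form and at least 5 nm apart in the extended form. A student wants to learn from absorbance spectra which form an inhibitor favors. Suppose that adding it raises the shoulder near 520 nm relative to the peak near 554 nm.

The shoulder belongs to H-dimers, which form when two rhodamines lie face to face in contact. Before interpreting it, ask whether contact is possible in both conformations. If so, the band may change in either direction as the sites part. This occurs at the heavily labeled inner gate of a KcsA variant in detergent, where acid opening yields more dimer, and such cases call for anisotropy or structural evidence to assign the motion.

For this enzyme, the structures settle the matter. Dyes on short linkers cannot span 5 nm, so stacking within the enzyme is confined to the compact form. More dimer consequently means that more molecules are compact.

The student should divide one well-labeled batch into samples with and without inhibitor, record their spectra, and subtract the appropriate blanks, including any absorbance from the inhibitor. Comparing A520/A554 then answers the question without an additional measurement of direction. Given the supposed increase, the student should conclude that the inhibitor favors the compact conformation.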